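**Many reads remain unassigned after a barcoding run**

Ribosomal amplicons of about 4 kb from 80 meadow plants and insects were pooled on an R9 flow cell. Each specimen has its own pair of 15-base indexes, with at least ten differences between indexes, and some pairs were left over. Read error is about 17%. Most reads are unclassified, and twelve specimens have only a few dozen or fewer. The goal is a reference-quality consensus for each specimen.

**Cause:** At this error rate, many indexes are too damaged to identify safely, so substantial losses are normal.

**Caution:** Do not raise the allowance to four edits. The rule that tags d edits apart tolerate k errors when 2k + 1 ≤ d holds only for correctly located tags with no more than k errors. Real reads exceed that limit, searches hit flanking sequence, and indels shrink the separation. You may gain far more reads yet get consensuses around ten times less accurate, because specimens become mixed.

**Procedure:**

1. Require both indexes, allowing two edits in each. This step matters most. Set primer tolerance independently.
2. Remove reads of poor quality or unexpected length, and count the rest per specimen. The minimum is 30, and runs should be planned to leave 100 or more.
3. Reprocess specimens under 30 at three edits. Resequence any that still fall short.
4. Cluster each specimen's reads or search them against a local reference library. Other taxa from the pool point to index crossover. Fungi, mites and gut contents may have been amplified from the specimen itself, and tighter matching will not remove them.
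5. Build and polish each consensus.

**Verify the depth:** Take several random subsamples at each of, for example, 10, 30, 100 and 300 reads from a few abundant specimens. Compare their consensuses with independent references. Sequence more if error is still declining at your intended depth.

**Verify the threshold:** Demultiplex at several tolerances, and stay below the one where the share of reads in leftover pairs or wrong taxa jumps. Reference comparisons, scored with and without indels, should show roughly 0.1–0.2% error. If loosening alters a well-covered consensus, suspect the altered version.

**Limits:** The evidence covers few taxa and older chemistry, and not every specimen will suffer. Recalibrate for cleaner reads, different tags or pipelines that discard foreign reads before assembly. If losses stay excessive, consider more widely separated tags of 20–30 bases.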